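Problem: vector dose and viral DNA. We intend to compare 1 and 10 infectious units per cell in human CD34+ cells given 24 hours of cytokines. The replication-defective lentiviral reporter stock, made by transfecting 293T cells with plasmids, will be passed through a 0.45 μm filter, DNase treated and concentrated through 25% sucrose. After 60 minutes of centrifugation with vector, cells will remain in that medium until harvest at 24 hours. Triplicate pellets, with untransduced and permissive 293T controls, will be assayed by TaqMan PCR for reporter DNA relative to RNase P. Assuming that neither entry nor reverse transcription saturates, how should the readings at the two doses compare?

A lentiviral particle carries RNA, which is copied into DNA after entry. A reporter TaqMan assay counts that DNA whether or not it has integrated, and RNase P, at two copies per diploid genome, converts the count to copies per cell. Because the vector cannot spread, the amount made is proportional to the input as long as entry and reverse transcription do not saturate.

The transfer plasmid contains the same reporter sequence, so it is reasonable to ask whether carryover could distort the comparison, especially as the inoculum stays on the cells. DNase and the sucrose cushion should remove much of it, though not necessarily all. More importantly, whatever survives comes from the same stock, so ten times the vector brings ten times the plasmid. If each unit of dose contributes v copies of new viral DNA and p copies of cell-associated plasmid, the readings are v + p and 10(v + p). Carryover could raise both absolute values, but it would leave their ratio unchanged. Flattening the ratio would require a substantial background independent of dose, which the untransduced cells would expose.

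The reading at 10 infectious units per cell should therefore be about ten times that at 1. With efficient PCR, this corresponds to a reporter threshold roughly 3.3 cycles earlier after normalization to RNase P. The CD34+ cells may give fewer copies than the permissive 293T cells, but the tenfold relationship should hold.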